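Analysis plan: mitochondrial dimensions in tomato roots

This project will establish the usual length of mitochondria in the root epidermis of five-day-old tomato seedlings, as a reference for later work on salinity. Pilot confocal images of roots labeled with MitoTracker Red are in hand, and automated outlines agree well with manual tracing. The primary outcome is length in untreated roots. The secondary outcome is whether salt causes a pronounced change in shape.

The natural first choice would be to extend the pilot and adopt its average as the reference. We will not do so, because this dye can exaggerate mitochondrial length in Arabidopsis, and accurate tracing cannot expose an effect common to every stained root. The evidence is sparse and may not carry over to tomato, so we will check directly.

**Reference value.** We will obtain a stable matrix reporter line, image it unstained and report the mean of seedling medians. An outer membrane reporter will provide confirmation. Root zone, cell layer and lighting will be fixed.

**Dye assessment.** Reporter seedlings will be randomized to dye or mock solution, with equal solvent, incubation, rinses and mounting time. Both arms will be segmented identically in the reporter channel. We will calculate percentage bias as 100 × (stained / mock − 1) and bootstrap seedlings for a 95% interval.

**Acceptance.** Differences under 10% would not change our interpretation, so the whole interval must lie within ±10%. Otherwise, we will lower the dose, shorten staining and retest.

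**Salt response.** Identically stained groups may establish a pronounced change, but its magnitude will come from reporter plants.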